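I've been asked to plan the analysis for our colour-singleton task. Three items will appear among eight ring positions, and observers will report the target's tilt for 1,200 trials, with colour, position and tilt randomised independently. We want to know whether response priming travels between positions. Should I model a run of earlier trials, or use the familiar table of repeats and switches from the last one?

Colour priming could be mistaken for response priming, but independent randomisation takes care of that.

What bothers me is that the table inspects a memory at only one age. Finding no influence somewhere at that age wouldn't tell me there is none later. And response priming can apparently behave just so: confined to the old position on the next trial, yet detectable elsewhere from two trials on. The evidence is slight and the cause unsettled, but the table could have me reporting no transfer when there is some.

I'll model the run. I'll code eight lags before exclusions and fit response, position, their interaction and colour together. I'll test the different-position benefit at lag one and across lags two to five, then their difference. Strict specificity will require both estimates to exclude a meaningful benefit. Finally, I'll compare three decaying-history models by AIC, giving past responses equal weight everywhere, weight only at their own position, or weight that falls with distance.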